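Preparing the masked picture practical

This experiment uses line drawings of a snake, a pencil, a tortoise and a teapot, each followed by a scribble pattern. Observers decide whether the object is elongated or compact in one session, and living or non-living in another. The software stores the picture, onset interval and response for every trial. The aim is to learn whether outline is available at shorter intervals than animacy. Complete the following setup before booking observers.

1. Test detection of each drawing, because shared settings do not ensure equal visibility. If scribbles conceal the snake and pencil, an unseen picture is probably elongated, which inflates outline accuracy alone. Make half the trials blank, shift the mask randomly so that overlap gives no cue, and intermix intervals from chance to ceiling.
2. Score every observer, drawing and interval as d′ = z(hit rate) − z(false-alarm rate), with shared blanks and bootstrapped confidence intervals. Averaging drawings would bury the mismatch.
3. Examine the middle intervals, since all drawings score alike at the extremes. Note whether the faintest share an answer in either task.
4. Alter individual line weights, swap drawings or change the mask, and retest until detection is similar. This matters most, because it makes seeing nothing uninformative.
5. Carry each drawing's settings into both sessions, at common intervals where neither task is at floor or ceiling, so that only the question changes.
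6. Include a detection block and tabulate errors by drawing. Evidence for this procedure is sparse, so confirm that the match holds.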